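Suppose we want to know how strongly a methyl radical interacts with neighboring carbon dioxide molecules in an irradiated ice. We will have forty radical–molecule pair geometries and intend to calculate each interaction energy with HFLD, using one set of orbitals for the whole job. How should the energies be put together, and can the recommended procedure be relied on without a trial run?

HFLD adds two separately calculated quantities, and only dispersion requires restricted orbitals. The other can therefore be unrestricted:

ΔE = ΔE(UHF, counterpoise-corrected) + dispersion(quasi-restricted orbitals).

That separation needs no trial, and dispersion barely depends on the reference. The total's accuracy does need one. UHF beats restricted references for halobenzene cation–water complexes, but only ties on average for small radicals. Inspect ⟨S²⟩, since scant evidence suggests heavy contamination can put UHF last. Regardless, compare UHF, ROHF and quasi-restricted totals with converged CCSD(T) for one pair. Keep UHF if adequate, switch if another is clearly closer, and use full DLPNO-CCSD(T) if all miss.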